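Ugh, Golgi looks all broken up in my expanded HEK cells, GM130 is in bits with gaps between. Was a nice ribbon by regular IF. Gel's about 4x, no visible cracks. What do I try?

My best bet is that your Golgi is fine. The ribbon is made of linked stacks, and GM130 marks only their cis side, so a line that looks continuous by regular IF often resolves into pieces at 4x.

The quickest check is to take a full z-stack, max-project it and blur it to your ordinary resolution (a Gaussian sigma of roughly 0.4 µm in expanded units for confocal). If the familiar ribbon returns and the pieces follow one compact path beside the nucleus, carry on.

If it still looks wrong, I'd consider these in order:

- Labelling may be too sparse, since digestion and polymerisation destroy signal and expansion dilutes it 64-fold. Expect dim, spotty staining. Try staining after SDS denaturation instead of using proteinase K, with about twice your usual primary concentration overnight. Make sure the anchoring reagent is fresh too, typically AcX at 0.1 mg/ml overnight if you stain first.
- Incomplete homogenisation can tear the Golgi without visibly cracking the gel. Look for sharp-edged gaps and distorted or under-expanded nuclei. Try proteinase K at 8 U/ml overnight at room temperature, or SDS denaturation at 95°C for 60 to 90 minutes, depending on your protocol. Heavy fixation makes this worse.
- The Golgi may have fragmented before gelation, especially if your expansion fixation differs from your IF one. Use warm 4% PFA for 10 to 15 minutes without cold washes, and skip mitotic cells, where fragmentation is normal.

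For the next run, image a few stained cells before gelation and find them again afterwards, cutting the gel asymmetrically to keep its orientation. Pieces that stay in position after scaling suggest resolution or labelling, while pieces that have moved apart indicate tearing.

If you need to show continuity, add a second marker such as giantin or a GalT fusion. Signal running through the GM130 gaps is good evidence that the ribbon is intact.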